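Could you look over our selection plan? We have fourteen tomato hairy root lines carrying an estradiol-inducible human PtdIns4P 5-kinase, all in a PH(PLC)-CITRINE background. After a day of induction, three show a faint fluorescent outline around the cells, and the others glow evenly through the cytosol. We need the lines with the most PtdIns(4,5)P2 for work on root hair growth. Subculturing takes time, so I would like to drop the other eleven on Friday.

Keep all fourteen until you have measured their lipids. In Arabidopsis roots, PH(PLC) can stay cytosolic while a human 5-kinase massively raises PtdIns(4,5)P2. Whether tomato behaves alike is uncertain, but your best lines could be among the eleven.

1. Prepare at least three induced and three mock samples of every line and the parent.
2. Label each for about 20 hours with 10 µCi of ³²P-orthophosphate, checking that this seedling recipe labels your cultures adequately.
3. Extract the lipids, separate them by thin-layer chromatography, and quantify them by phosphorimaging.
4. Express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid. Calculate induced/mock changes for both fractions and for PtdInsP2/PtdInsP.
5. Keep lines whose PtdInsP2 and ratio rise reproducibly beyond the parent's response, with parent-like mock levels. Twofold is an unvalidated starting cutoff, so adjust it to your scatter.

For supporting images, add the PtdIns4P sensor PH(FAPP1) in another color and look for its loss from the plasma membrane. Since the kinase consumes PtdIns4P, root hair changes could reflect either lipid.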